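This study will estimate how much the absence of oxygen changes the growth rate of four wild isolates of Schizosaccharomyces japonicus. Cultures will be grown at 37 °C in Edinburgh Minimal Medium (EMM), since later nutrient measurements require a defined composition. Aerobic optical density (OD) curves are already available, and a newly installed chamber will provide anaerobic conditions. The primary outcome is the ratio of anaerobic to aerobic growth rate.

Ordinarily we would fit the first curve after transfer, but that growth may depend on lipids made in air. Although this species can sustain roughly aerobic rates in sterol-free anaerobic EMM at 37 °C, outcomes in EMM vary among laboratories without a known cause. We will therefore verify it locally.

Each isolate will be precultured anaerobically to the end of exponential phase, then measured in fresh, oxygen-purged medium of the same kind. Aerobic EMM and anaerobic yeast extract with supplements will be positive controls. Sustained anaerobic growth of *S. pombe* will prompt a search for oxygen contamination.

If only EMM fails anaerobically, both arms will use yeast nitrogen base without amino acids, containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Prototrophs will also receive every supplement.

Rates will be the exponential slopes of ln(OD) against time, with ratios calculated within one medium. Cell counts will confirm them, because anoxia alters cell dimensions.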